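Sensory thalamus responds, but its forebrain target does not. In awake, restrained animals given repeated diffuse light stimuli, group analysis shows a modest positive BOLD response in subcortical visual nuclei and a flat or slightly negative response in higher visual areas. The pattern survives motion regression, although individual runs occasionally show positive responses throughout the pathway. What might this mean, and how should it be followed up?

My best guess is that diffuse light drives the early pathway but is a poor stimulus for the forebrain. Many subcortical neurons respond well to luminance changes, whereas higher visual areas prefer contrast, edges and motion, and adapt quickly to repetition. A flat BOLD response doesn't mean that the input failed to arrive.

Fluctuating arousal comes a close second and would best explain the occasional complete responses. Restrained animals can shift between alertness, stress and drowsiness, so averaging may cancel positive and negative runs. Third is the analysis, since a mismatched hemodynamic model can miss a response and global signal regression can make a weak one negative. True neural suppression is possible, but BOLD alone can't establish it.

Start with the existing data. Plot regional time courses for each animal and run without global signal regression, fit a finite impulse response model, and check forebrain temporal SNR. A delayed response calls for a regional response function, while one that fades over blocks suggests adaptation, which calls for longer rests, or dozing. Sort runs by an independent measure, such as breathing or eye opening, since selecting the good-looking ones will also select noise. Check whether those runs activate nonvisual tissue too, which would suggest systemic changes or residual motion.

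Next, in well-acclimated animals, interleave diffuse light with moving, high-contrast patterns of the same mean luminance. Try 15 to 20 seconds on and 40 seconds off, with eye video and respiration recorded. If patterns restore the forebrain response, the stimulus was the problem. If responses to both come and go with alertness, use shorter sessions and include state in the model.

Habituated animals with nothing to do may still doze. For pigeons, withhold water overnight, with ethical approval, and give a sip with each light to hold attention. Drinking barely moves their heads under rigid fixation, but check motion in other species. The gain in signal is uncertain, so pilot it. Because reward also recruits higher areas, log jaw movements, analyze primary visual tissue first, and include light-only and water-only trials.

If the forebrain stays flat, test its vascular reactivity with a brief 5% CO2 challenge, then record field potentials and multiunit activity under the same conditions. Increased firing without positive BOLD points to neurovascular coupling or measurement sensitivity, while reduced firing supports real suppression.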